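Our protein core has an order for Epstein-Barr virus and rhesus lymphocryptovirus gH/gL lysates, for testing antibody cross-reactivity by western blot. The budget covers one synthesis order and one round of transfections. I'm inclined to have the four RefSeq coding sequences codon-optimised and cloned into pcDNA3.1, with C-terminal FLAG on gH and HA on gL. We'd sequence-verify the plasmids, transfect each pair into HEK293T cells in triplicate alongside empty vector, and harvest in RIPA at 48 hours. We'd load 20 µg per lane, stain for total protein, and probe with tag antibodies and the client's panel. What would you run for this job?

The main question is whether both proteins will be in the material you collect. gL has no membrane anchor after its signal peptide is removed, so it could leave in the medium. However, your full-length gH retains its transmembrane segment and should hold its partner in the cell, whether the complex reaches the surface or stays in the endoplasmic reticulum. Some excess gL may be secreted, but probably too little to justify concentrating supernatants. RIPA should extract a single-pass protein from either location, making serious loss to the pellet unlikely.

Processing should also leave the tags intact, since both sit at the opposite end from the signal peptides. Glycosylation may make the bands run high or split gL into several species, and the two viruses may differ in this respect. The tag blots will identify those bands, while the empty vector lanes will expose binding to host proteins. A very faint rhesus band would be harder to deal with, because there is no money to rebuild a construct. Which input to that single order goes untested? The source sequences do, since verifying a plasmid shows only that it matches what you requested. A rarely sequenced virus offers fewer chances for a database mistake to be noticed.

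Nothing in your plan could tell you which record is affected. Limited experimental evidence indicates that rhesus gH made from RefSeq expresses badly, apparently because of a small in-frame sequence error around residue 614. The protein still looks full length and well conserved, but alignment with an independently sequenced genome shows a short run of mismatches, one extra residue and a missing cysteine.

I would make that comparison residue by residue before buying anything, including EBV gH to see which version is conserved. Synthesise the supported rhesus sequence with the other three genes, then carry out the triplicate transfections and westerns as planned.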